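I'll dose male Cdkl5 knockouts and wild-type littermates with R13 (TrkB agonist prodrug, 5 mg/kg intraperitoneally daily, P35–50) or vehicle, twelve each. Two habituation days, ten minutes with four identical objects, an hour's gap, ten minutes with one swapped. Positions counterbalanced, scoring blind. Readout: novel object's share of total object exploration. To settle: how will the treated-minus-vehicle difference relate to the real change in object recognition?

With four objects, your chance level is 25%, and good recognition might give roughly 40–50%, so there is room for a rescue without reaching a ceiling. R13 could change activity, but a general increase or decrease in exploration cancels in the share. It would matter if mice sampled too little to learn the objects. Ten minutes after two habituation days should provide very roughly 10–20 seconds per object, which is ordinarily enough for a one-hour delay, and your training times will show this.

Novelty also wears off during the test. If a mouse gave the new object 50% early and 30% late, with two thirds of its exploration early, it would still score about 43%. That trims the contrast but leaves it well clear of chance.

Your treated-minus-vehicle difference should therefore follow the real change in recognition in direction and approximate extent, though it is not a linear scale of memory. A substantial knockout rescue might be roughly 10–20 percentage points. Assuming a between-mouse standard deviation near 10 points, twelve per group gives a standard error of about 4 points for the difference, so that rescue should be visible. Compare within each genotype, using vehicle-treated wild types as the benchmark.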